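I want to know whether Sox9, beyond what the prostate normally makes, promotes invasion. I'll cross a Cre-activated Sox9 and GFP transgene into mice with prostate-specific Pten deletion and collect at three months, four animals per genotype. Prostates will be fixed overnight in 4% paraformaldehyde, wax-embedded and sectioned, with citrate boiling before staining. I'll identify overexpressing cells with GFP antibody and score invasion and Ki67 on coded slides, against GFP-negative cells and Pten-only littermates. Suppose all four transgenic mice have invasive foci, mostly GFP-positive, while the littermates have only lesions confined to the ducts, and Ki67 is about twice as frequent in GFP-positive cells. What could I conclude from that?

Consider an epithelial cell in one of these prostates. As Cre becomes active, it loses Pten and, if the transgene also recombines, begins making both SOX9 and GFP. The change is inherited, so the cell and its descendants experience weeks of transgene expression before collection. Fixation then holds the proteins and tissue architecture in place. Invasion cannot arise during that interval, and Ki67 will change little. Wax processing and boiling largely destroy GFP fluorescence, but antibody detection does not need it.

Could a green cell contain no more SOX9 than its neighbours? Pten-deficient cells already make endogenous SOX9, and GFP is not a quantitative measure of the total. However, both products come from the same activated transgene, on top of the endogenous supply. For the label to mislead broadly, the added SOX9 would have to be absent or fully offset in most green cells, leaving the difference between genotypes without an obvious cause. Occasional misclassification is more likely, and would tend to blur the contrast. SOX9 staining on adjacent sections would document the size of the increase.

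A GFP-negative cell might also have escaped Cre altogether and kept Pten, making it less proliferative for that reason. This could inflate the Ki67 ratio if normal ducts were included, so the comparison belongs within neoplastic, phospho-AKT-positive epithelium. It cannot explain the invasion, because the littermates also have Pten-deficient lesions, and theirs remain confined.

The results would support the conclusion that extra Sox9 promotes invasion in Pten-deficient prostate by three months, with the mostly GFP-positive foci pointing to an effect in the expressing cells themselves. Those cells also show about twice the proliferative fraction in the comparison made. This would not establish that Sox9 suffices without Pten loss, or distinguish a direct invasive programme from faster progression of the lesions.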